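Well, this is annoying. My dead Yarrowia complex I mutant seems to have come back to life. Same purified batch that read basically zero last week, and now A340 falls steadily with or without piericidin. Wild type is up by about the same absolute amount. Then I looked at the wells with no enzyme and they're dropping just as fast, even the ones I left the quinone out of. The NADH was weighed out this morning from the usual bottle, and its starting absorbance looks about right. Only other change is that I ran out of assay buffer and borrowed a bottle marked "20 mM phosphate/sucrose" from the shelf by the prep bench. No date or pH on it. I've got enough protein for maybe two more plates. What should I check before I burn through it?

Suspect the borrowed buffer, since NADH is disappearing without enzyme or quinone. It may be acidic, which destroys NADH, or contaminated with microbes or enzyme from the prep bench. Your mutant is almost certainly still dead.

Before using any more protein:

1. Measure the buffer's pH, which should be around 7 to 7.5.
2. Make fresh buffer and compare NADH alone in both, using a new plate. If only the borrowed one drifts despite a normal pH, contamination is likely.
3. If both drift, remake the NADH in clean 10 mM Tris, pH 8, and check in a cuvette to exclude the reader.

Once the blank is flat, run a few wild-type and mutant wells with and without piericidin before committing a plate. Repeat today's measurements rather than subtracting that background.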